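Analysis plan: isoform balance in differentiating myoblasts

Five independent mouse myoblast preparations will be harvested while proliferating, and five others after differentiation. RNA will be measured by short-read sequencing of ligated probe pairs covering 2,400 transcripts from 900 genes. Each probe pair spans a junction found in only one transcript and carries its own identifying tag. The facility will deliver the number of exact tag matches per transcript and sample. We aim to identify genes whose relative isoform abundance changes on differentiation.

Input. The delivered counts will be analyzed unchanged. Extra variance arises when software must share reads among several compatible isoforms. In that setting, dividing by a resampling estimate of overdispersion benefits edgeR, limma and DEXSeq, leaves DRIMSeq too liberal, and damages the rankings of satuRn, which should receive raw values. In this assay, each tag belongs to a single transcript. No reads are shared, so neither resampling nor division is needed.

Procedure.

1. We will use edgeR 4.6 or later with limma 3.64 or later, calling diffSplice and not the older diffSpliceDGE. We prefer it to satuRn, which tends to detect little at five replicates.
2. The tag counts and gene identifiers will form a DGEList, with culture state as the design factor.
3. We will apply filterByExpr at its defaults, followed by normLibSizes. Genes must retain at least two transcripts to be tested.
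4. The model will be fitted with glmQLFit. Should sample weights or random blocks prove necessary, we will substitute voomLmFit and note that its transcript tests can be slightly liberal.
5. We will pass the gene identifiers and differentiation coefficient to diffSplice, which contrasts each transcript's log-fold-change with those of the remaining transcripts of its gene.
6. Results will be ranked with topSplice at a 5% false discovery rate. Transcripts will be judged by t-tests. Gene-level F-tests, which suit changes in several isoforms, will be primary, and Simes P-values will be reported to capture single-isoform changes.

Verification. Support for this software choice comes from its developers' simulations of conventional RNA-seq, and experience in other laboratories is mixed. The analyst will therefore confirm that biological coefficient of variation follows a smooth trend with abundance, and that t-test and F-test P-values are roughly uniform outside a peak near zero.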